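Someone sequencing cloned environmental DNA would naturally assume that one clone holds one fragment. I read today that it can hold two unrelated inserts and two vector copies. Short-read assembly collapses the copies, so genes from different organisms can seem to be neighbours. Long reads expose the joins.

I also read that choosing the best-scoring match between clusters of neural responses and task variables tends to undercount the variables, probably partly because correlated ones run together. The common thread is logical: whatever the method can't separate gets entered once.

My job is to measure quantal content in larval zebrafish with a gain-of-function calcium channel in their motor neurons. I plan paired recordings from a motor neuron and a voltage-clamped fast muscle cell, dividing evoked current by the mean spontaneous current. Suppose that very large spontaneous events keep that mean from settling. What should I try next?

I too am assuming one item per package, and overfilled packages would give me too few items, each too large. The spontaneous event is my clone or cluster, and vesicles are the inserts or variables. If some leave together, I'll underestimate mutant release and may invent a transmission defect. I have no equivalent of long reads for looking inside an event, so I need conditions that make singles common.

Adding tetrodotoxin or removing calcium is tempting. At hyperexcitable fly synapses, though, both abolish giant events while minis can stay inflated, probably by multivesicular release. Whether fish behave likewise needs checking.

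I'll titrate calcium downward in mutants and siblings independently, until about 80% of confirmed action potentials release nothing. About 100 successes should reveal the first amplitude peak above the failures, which should stay put when calcium drops further. If the spontaneous mean exceeds that peak, I'll use the peak as my divisor.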